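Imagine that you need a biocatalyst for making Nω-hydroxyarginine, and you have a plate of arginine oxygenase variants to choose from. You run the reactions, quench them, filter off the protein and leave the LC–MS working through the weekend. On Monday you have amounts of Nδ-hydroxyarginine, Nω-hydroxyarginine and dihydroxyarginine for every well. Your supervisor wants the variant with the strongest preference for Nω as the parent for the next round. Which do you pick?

You cannot pick yet. Dihydroxyarginine can fall back to monohydroxyarginine with no enzyme present. Your apparent winner might attack Nδ first, make plenty of the double product, and then simply wait longest in the queue. So rerun your candidates, measuring each after the same brief delay. Leave those filtrates at room temperature and measure both isomers against an internal standard hours, a day and a week later. If Nω climbs while dihydroxyarginine drops, it has a nonenzymatic source. Credit a variant only with the Nω product that this decay cannot explain.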